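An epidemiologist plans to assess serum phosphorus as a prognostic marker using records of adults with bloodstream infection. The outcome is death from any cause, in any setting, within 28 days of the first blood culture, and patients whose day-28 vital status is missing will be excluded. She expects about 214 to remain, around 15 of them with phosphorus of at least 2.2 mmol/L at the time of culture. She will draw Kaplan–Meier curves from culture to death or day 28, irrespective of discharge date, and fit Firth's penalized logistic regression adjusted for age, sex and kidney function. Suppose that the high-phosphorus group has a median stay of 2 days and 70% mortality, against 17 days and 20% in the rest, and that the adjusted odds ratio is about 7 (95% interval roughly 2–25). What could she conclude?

Let's put the counts on the board. We have ten or eleven deaths among 15 high-phosphorus patients and about 40 among the other 199, giving a crude odds ratio near 9.

Stays of 2 and 17 days might make us worry about discharge as a competing event. That would matter if we counted only hospital deaths or censored people when they left. Here we follow everyone to day 28 wherever they are, so discharge neither prevents nor hides the outcome. With 70% mortality, the short stay most likely reflects early deaths, and the curves will show that timing.

What about those excluded for missing status? They were probably discharged alive, so dropping them could inflate mortality. But to bring 70% down to 20%, we would need nearly 40 missing high-phosphorus survivors, against only 15 patients included, and none missing from the other group. She should report exclusions by group, but a few losses would not erase this difference.

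We can therefore conclude that phosphorus of at least 2.2 mmol/L at culture is associated with substantially higher 28-day mortality in this cohort, after adjustment for age, sex and kidney function. Both analyses suit that question. The size is imprecise, with odds roughly 2 to 25 times higher, and the crude risk ratio is about 3.5. That supports phosphorus as a prognostic marker worth validating elsewhere, without showing that it causes death or adds to established severity scores.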